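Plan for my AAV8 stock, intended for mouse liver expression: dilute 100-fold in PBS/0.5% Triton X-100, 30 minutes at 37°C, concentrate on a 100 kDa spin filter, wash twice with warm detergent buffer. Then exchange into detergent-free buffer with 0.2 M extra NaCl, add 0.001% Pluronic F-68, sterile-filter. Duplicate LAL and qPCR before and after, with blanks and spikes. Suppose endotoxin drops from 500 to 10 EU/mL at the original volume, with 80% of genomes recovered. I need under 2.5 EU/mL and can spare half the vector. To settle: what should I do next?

Triton X-100 breaks up endotoxin aggregates and lifts endotoxin off the capsids, so that dilution and washing carry it through the filter while the much larger virions stay behind. Could warm detergent leave particles that count by qPCR but no longer transduce? It would have to disrupt the protein shell. AAV8 has no lipid envelope, unfolds only at roughly 70°C, and is routinely harvested with similar Triton concentrations at 37°C, so a second exposure should also be well tolerated.

The first round gave a 50-fold reduction for a 20% loss. I need just over fourfold more. Repeating it should leave about 64% of the starting genomes, inside my allowance. The same clearance would give 0.2 EU/mL, and even a much less efficient round would meet the target.

Next step: run one more full cycle, including the thorough exchange into detergent-free, high-salt buffer, Pluronic addition and sterile filtration. Return to the original volume and repeat LAL and qPCR. With acceptable spike recovery and endotoxin below 2.5 EU/mL, aliquot, freeze and dose from the new titre.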